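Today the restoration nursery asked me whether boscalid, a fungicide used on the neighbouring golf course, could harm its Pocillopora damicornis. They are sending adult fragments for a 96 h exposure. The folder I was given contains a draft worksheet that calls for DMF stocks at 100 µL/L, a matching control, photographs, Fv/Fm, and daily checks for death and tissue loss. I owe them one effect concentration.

The choice that matters most is whether I use DMF at all. Within four days, Montipora digitata can expel its mesenterial filaments (digestive threads) at less than the worksheet's dose, while everything the worksheet measures can look fine at some fifteen times more. My control could pass with stressed animals in it. That knowledge comes from a single clone of another species, and whether DMF changes a fungicide's toxicity is open, so I would sooner leave it out.

Boscalid dissolves at a few milligrams per litre and has a log Kow near 3, so seawater alone should do. Something far more hydrophobic or unstable might need passive dosing or flow-through.

1. I will stir excess solid in seawater, in glass, for at least 48 h at test temperature. After an hour or more of settling, I will glass-pipette the central 80%, avoiding particles.
2. That stock is my ceiling. A pilot will set the dilutions, since bleaching may start hundreds of times below lethal levels.
3. Each group gets six separately housed fragments. Besides seawater controls, I need 38 µg/L nominal copper, which should bleach without affecting survival or Fv/Fm.
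4. I will renew at 48 h and analyse new and old water, renewing sooner if losses exceed 20%. If 100 × measured/nominal falls outside 80–120%, I will use mean measured concentrations.
5. Bleaching will be greyscale brightness gained between standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum).
6. My negative controls should meet the proposed limits of no deaths, at most one fragment losing tissue, starting Fv/Fm of at least 0.45 and bleaching no higher than 30%.
7. The nursery gets whichever is lower, the bleaching EC50 or the LC50.

If I am forced back to DMF, I will aim for 6 µL/L or less, equal across treatments, without assuming that is safe. I will check solvent and seawater controls under a stereomicroscope for filaments and deeply retracted polyps. If the solvent group shows more, I will cut the dose and flag possible confounding.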